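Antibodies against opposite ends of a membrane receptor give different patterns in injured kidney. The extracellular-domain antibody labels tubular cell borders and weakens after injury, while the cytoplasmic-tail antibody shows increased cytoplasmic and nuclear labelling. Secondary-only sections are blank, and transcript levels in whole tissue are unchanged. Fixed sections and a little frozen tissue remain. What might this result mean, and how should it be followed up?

The likeliest explanation is ectodomain shedding followed by intramembrane cleavage, releasing a tail fragment that enters the nucleus. Internalisation with degradation, or tail antibody cross-reactivity, is also possible. Unchanged transcripts fit all three, and blank secondary controls don't establish primary specificity.

- First, blot injured and control frozen tissue, lysed with protease inhibitors, using the tail antibody and a gradient gel. Less full-length receptor with more appropriately sized fragments supports cleavage.
- Co-stain sections for both ends and LAMP1 by confocal microscopy. Shared vesicles favour internalisation, while tail alone inside nuclei favours cleavage.
- Confirm the nuclear signal with an independent tail antibody or injured knockout tissue.

If these support cleavage, look for ectodomain in any banked urine, and test metalloprotease and gamma-secretase inhibitors in cultured tubular cells.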